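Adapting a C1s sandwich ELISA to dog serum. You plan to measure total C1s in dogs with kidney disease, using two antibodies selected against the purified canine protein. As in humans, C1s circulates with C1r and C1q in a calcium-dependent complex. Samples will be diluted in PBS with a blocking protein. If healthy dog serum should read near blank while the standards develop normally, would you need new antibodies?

Test the diluent before replacing anything. Tight binding to purified protein does not guarantee detection in serum. One pair of nanobodies against human C1r gives a false negative in untreated serum, although both bind purified C1r/C1s strongly in calcium. The same pair detects C1r in serum diluted 1:100 with 5 mM EDTA, or in EDTA plasma at that dilution. A single plate will show whether your canine assay has a similar requirement.

1. Divide the diluent and add EDTA to 5 mM in one portion.
2. In each portion, prepare healthy dog serum, C1s-depleted dog serum and purified canine C1s at a level below the plateau.
3. Load everything in duplicate, with blanks.
4. Look for three things in the EDTA wells: increased serum signal, depleted serum near blank and continued detection of purified C1s.

If any is missing, leave EDTA out and examine other causes, such as an unsuitable sample dilution. If all are present, keep the antibodies, switch to the EDTA diluent and proceed to recovery and dilution-linearity testing.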